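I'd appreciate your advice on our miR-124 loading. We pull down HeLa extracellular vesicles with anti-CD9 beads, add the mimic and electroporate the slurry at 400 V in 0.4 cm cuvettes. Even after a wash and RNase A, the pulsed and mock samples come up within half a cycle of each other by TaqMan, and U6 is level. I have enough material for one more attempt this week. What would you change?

Block the beads before adding miR-124, using 25 µg/mL poly(A) carrier for 5 minutes at room temperature, and leave it in. Otherwise they hold mimic through washing and RNase, and that shared background can conceal loading.

Then run blocked samples at 0, 400 and 1,200 V, with short pulses and a buffer-only arcing test. Your present setting is only 1 kV/cm, and 3 kV/cm may load more. Evidence is limited to one system and favours that field in narrower cuvettes, so check that blocking lowers your mock signal and enrichment follows voltage.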